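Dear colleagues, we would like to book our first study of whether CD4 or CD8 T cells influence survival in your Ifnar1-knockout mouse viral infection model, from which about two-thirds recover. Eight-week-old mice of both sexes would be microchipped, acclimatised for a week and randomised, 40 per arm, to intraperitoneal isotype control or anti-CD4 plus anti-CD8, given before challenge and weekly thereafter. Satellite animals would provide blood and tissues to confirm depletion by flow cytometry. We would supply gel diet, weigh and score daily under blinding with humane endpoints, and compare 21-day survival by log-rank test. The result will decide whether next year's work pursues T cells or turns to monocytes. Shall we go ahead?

The costliest outcome I can picture is two overlapping survival curves, with excellent depletion, sending next year's work towards monocytes when T cells did matter. How could that happen?

Incomplete depletion is one route, but the satellite animals cover both blood and tissues, and weekly dosing should limit repopulation. Injection stress and gel diet could shift mortality, but both arms share them. With about two-thirds recovering, there is room to see benefit or harm, and 40 per arm should reveal a large effect, although a modest one could escape. The missing interferon receptor limits generalisation, but these mice can still mount T cell responses.

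What I cannot dismiss is removing both subsets in the same animals. CD4 cells may protect by helping antibody production, while CD8 cells may either clear virus or cause lethal tissue damage. Such damage is plausible in Ifnar1 knockouts, where poorly restrained virus can present many infected targets. If one subset protects and the other harms, removing both could leave survival near two-thirds, with mice dying for different reasons. Flow cytometry and the isotype arm would look exactly as they should. Weight curves might hint at altered disease, but could not assign it to either subset.

I would not call cancellation the likeliest outcome, but this is a first study, so nothing yet excludes it, and a null result would redirect a year's work. Even a clear difference would leave you unsure which subset was responsible.

I would make one change before booking: add anti-CD4-only and anti-CD8-only arms alongside the two planned, with matched total antibody and the same satellite checks. The combined arm remains useful because it can reveal subsets covering for each other. I am fairly confident that the risk of wrongly abandoning T cells justifies the extra animals.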